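To track sensitivity through a long retinal recording, physiologists need a repeatable reference. Darkness seems ideal, but in some primate retinal neurons, intervening light probably relaxes the suppression of weak responses. Later dark measurements can then read high and disguise a deteriorating cell.

Bone biologists meet a related difficulty. Knockout marrow can overproduce bone-resorbing cells in a dish, even though removing the same genes after isolation changes nothing detectable. The donor's body has possibly conditioned the precursors. In both cases, a supposedly neutral setting fails to cancel earlier experience.

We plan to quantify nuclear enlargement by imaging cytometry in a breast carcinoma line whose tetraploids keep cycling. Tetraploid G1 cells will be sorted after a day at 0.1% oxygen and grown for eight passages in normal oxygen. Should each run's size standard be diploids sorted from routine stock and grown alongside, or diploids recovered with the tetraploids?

One candidate standard has undergone the stress being studied, and its effects may survive a return to normal conditions. The co-sorted diploids resemble the retina after light, or marrow after harvest. In one Ewing sarcoma line, their counterparts acquire tetraploid-sized nuclei over several passages, possibly by failing cytokinesis. This is only a suspicion for breast cells, but it would shrink the apparent enlargement.

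Use the never-hypoxic, passage-matched diploids, since neither sorting nor waiting reliably undoes exposure. Carry the exposed diploids along to test for drift. Measure nuclear area and DNA content in every fraction after sorting and at passages four and eight, confirming that the standard itself stays steady.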